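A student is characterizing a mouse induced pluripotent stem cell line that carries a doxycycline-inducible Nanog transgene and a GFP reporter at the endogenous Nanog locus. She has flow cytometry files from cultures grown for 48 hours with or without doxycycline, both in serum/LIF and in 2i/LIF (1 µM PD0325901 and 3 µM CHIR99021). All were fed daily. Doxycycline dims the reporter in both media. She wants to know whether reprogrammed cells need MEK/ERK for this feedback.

**Question 1. Does dimming in 2i show that MEK/ERK is dispensable?**

No. In mouse embryonic stem cells, the GSK3 inhibitor CHIR99021 raises phosphorylated ERK (pERK), which returns from about 8 hours after feeding despite 1 µM PD0325901. This happens even without NANOG induction. If her cells behave similarly, ERK is active for much of each day. PD alone in serum/LIF keeps pERK suppressed through 24 hours and abolishes the Nanog autorepression that persists in 2i.

**Question 2. What experiment should she run?**

Her main test should be PD alone in serum/LIF. She should adapt cells for at least two passages to serum/LIF containing no inhibitor, 1 µM PD, 3 µM CHIR, or both, adding serum-free 2i if that is her usual medium.

Next, she should blot pERK and total ERK at about 1, 4, 8, 12, 16, and 24 hours after feeding and through the second day, with PD and 2i samples sharing a membrane. If pERK returns, she should titrate each inhibitor with the other fixed to find doses that sustain suppression.

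Every medium needs paired induced and uninduced cultures in at least three biological replicates. At 48 hours, repression is 1 − (induced/uninduced), using background-subtracted GFP medians. She must also confirm good induction in each medium, since weak inducers and Nanog-low cells barely repress anyway.

**Question 3. What may she conclude?**

Dependence is supported if repression vanishes under sustained suppression but remains where pERK returns. She can cross-check with the FGF receptor inhibitor SU5402 at 2 µM, without CHIR. Independence requires repression to survive suppression verified for all 48 hours.

The timings come from one embryonic stem cell background, and results from other labs are mixed, so her own blots must decide. That residual ERK drives repression in 2i is also an inference, which she can test by keeping CHIR and adding an ERK inhibitor.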